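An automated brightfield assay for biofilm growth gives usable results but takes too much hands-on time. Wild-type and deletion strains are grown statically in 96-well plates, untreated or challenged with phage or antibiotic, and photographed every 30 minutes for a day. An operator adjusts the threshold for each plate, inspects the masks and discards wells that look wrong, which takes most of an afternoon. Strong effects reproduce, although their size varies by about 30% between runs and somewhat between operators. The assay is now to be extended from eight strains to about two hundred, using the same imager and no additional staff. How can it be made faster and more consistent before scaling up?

Replace the per-plate thresholding and manual rejection with one fixed, automated analysis, and put reference controls on every plate. Operator judgement accounts for the lost afternoon and probably some of the variation, while the rest is likely to come from the cultures.

1. Start with existing images. Have two operators analyse the same plates, then run one fixed analysis across several runs. Differences between operators measure the analysis problem, while those that survive fixed analysis point to culture or acquisition.
2. Make images comparable. Lock exposure, illumination and focus settings, crop out well walls, and divide each image by a blank or a clean early frame. Choose one threshold on these corrected images and batch-process in Fiji, CellProfiler or Python. If that fails, train one ilastik classifier and freeze it.
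3. Turn rejection into rules. Flag poor focus, saturation, objects present at the start and abrupt jumps, taking care that real lysis isn't rejected. Review only flagged wells and a random 5%, blind to strain.
4. Standardise the cultures. Fix preculture age, starting density, medium batch and treatment time, titre the phage regularly, and use single-use antibiotic aliquots. Fill the outer wells with medium if edge effects are evident.
5. Normalise within plates. Include blanks, four wild-type wells per condition and a mutant unable to make matrix in each condition. Choose one main readout, such as area under the coverage curve, and express it relative to that plate's wild type.
6. Check that the matrix-null mutant scores near zero with phage. In some species, lysis leaves such strains in large aggregates that count as biofilm and hide defects. If these appear and are larger than wild-type colonies, apply one maximum object area to all wells and report them separately. If sizes overlap or the biofilm is confluent, use a matrix stain.
7. Validate on the original eight strains over three runs, checking that known effects survive and variation falls before freezing the method.

Imager time will then be the bottleneck. Two hundred strains in three conditions need 600 wells, or roughly eight to fourteen plates per replicate, depending on controls and edge use. Screen with single wells in two independent, rearranged runs, then replicate the hits fully and confirm them with a matrix stain or reporter. If your existing curves show that one or two time points give the same ranking, incubate plates elsewhere and image several a day.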